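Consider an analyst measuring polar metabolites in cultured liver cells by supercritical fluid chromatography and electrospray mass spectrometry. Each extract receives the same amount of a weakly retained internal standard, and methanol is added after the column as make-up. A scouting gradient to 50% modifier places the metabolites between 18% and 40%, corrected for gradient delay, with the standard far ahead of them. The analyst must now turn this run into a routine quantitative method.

The starting composition should sit a few points below the level that elutes the first analyte, which here means about 14%. A much lower start is attractive because it retains the standard better. However, it delivers that peak to the source in CO2-rich fluid, where the spray may pulse even with make-up solvent. Retention is governed by the column and can remain steady while the area fluctuates.

These fluctuations reach every reported concentration, because the squared relative standard deviation (RSD) of a ratio is approximately the sum of the squared RSDs of its two independent parts.

Raising the start rests on limited evidence, and some columns and interfaces are unaffected. The analyst therefore runs about six spiked extract injections at 14% and six at a lower start, comparing the precision of standard areas, analyte areas and ratios. Early metabolites must remain resolved, so the approach is unsuitable for those that separate only in weak eluent. A standard that falls into the solvent front, or makes ratios noisier than raw analyte areas, should be exchanged for one eluting among the metabolites.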